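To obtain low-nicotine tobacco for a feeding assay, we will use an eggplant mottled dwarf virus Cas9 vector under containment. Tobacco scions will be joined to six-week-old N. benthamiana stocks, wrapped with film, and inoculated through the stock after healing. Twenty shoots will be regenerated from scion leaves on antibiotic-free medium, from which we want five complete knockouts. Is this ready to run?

The recipient sits where sap is expected to go, and the shoot count leaves little room for attrition. Yet an importing tissue isn't necessarily the best infected, and a culture step can favour cells that delivery missed.

Here the scions will probably be less extensively infected than rootstocks would be. Available evidence, which is limited, gives them a third as much editing. Edited plants then appear at about half the leaf rate, apparently because infected cells regenerate poorly. Twenty shoots could easily contain no complete knockout.

Revise it as follows.

1. Use tobacco as the stock, leaving several leaves and buds.
2. Heal an N. benthamiana scion onto it for seven days before inoculating that scion.
3. Sequence symptomatic tobacco leaves, and culture those with about 50% indels or more.
4. Allow for one complete knockout in seven, which means about 36 shoots on average, and raise fifty.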